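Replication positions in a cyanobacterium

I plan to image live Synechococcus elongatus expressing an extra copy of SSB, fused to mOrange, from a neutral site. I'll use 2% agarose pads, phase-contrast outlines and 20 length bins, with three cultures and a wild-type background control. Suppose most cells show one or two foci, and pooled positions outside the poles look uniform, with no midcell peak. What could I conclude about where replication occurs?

SSB accumulates on single-stranded DNA at replication forks, so its foci are a reasonable marker of active replication. S. elongatus carries several chromosome copies spaced along the cell and usually replicates only one or two at a time. One or two foci per cell fits that well, with sister forks often too close to resolve.

Photosynthetic pigments do give background fluorescence, but your wild-type control will show whether that produces comparable spots. The extra SSB copy could aggregate, although aggregates in rod-shaped bacteria tend to collect at the poles, which would not explain foci throughout the interior. Some foci may mark repair, but in unstressed, growing cells these should be a minority.

The main question is whether pooling could have erased a preferred position. Twenty bins across a cell a few micrometres long are roughly 0.15 to 0.2 µm each, so a fixed midcell site would give an obvious peak even with some localisation error. Fixed midcell and quarter-cell sites should also leave bumps, given a reasonable number of foci. Sorting your existing images by cell length and focus number would reveal subtler patterns.

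A flat population distribution does not describe the behaviour of each focus, however. Forks that stay with chromosomes at different positions would give the same histogram as forks that travel along the cell, so motion is a separate question for time-lapse imaging.

If the three cultures agree, you can conclude that, under these growth conditions, replication marked by SSB usually occurs at one or two resolvable sites per cell, and that across the population these sites are spread along the nonpolar length with no detectable preference for midcell. That argues against a fixed central replication factory and is consistent with individual chromosome copies being replicated wherever they lie.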